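When does a preparation stop representing its source? Consider a secreted protein purified with an antibody that recognises its shape. The captured molecules can carry a fuller set of sugars than the population as a whole, possibly because those lacking sugars fold badly and slip past the antibody.

Or consider tracing a microbe's proteins into the membrane compartments of leaf cells. It is tempting to discard a medium-speed pellet and search the high-speed one for small vesicles. Most of the recoverable signal can go with that first pellet, probably because the coat used to capture vesicles persists on larger compartments.

Both procedures select on a property that varies within the material being studied.

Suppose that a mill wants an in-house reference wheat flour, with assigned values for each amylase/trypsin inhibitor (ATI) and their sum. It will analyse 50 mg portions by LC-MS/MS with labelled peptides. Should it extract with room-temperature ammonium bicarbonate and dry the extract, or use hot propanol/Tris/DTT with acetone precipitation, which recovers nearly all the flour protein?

Extraction and precipitation also select. The acetone pellet corresponds to the antibody's catch, while the residue and supernatant go unexamined, like the slower leaf pellet. Because ATIs are salt-soluble and form only a few percent of flour protein, they could be depleted with little effect on bulk yield. The reference would then carry low values into every later comparison.

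Analogy cannot choose the solvent. It is an empirical finding that the propanol route can give lower totals, especially of inhibitors 0.19, 0.53 and WASI, with no gain in CM2, CM16 or CM17. Poor solubilisation is plausible, but precipitation or digestion could be responsible.

Start with bicarbonate. Extract each portion twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature, then pool and vacuum-dry the supernatants for digestion. Results differ among laboratories, so run replicate portions through both workflows and compare every ATI before assigning values.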